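A kinase assay is meant to tell me which proteins an enzyme phosphorylates. Yet I read that a kinase carrying the purification tag GST can modify a protein that it ignores once the tag is cut off, while treating its established substrate normally. Nobody knows why.

Likewise, where two proteins dock in either of two orientations, a dye can destabilise just one. Add a weak mutation and that orientation vanishes from the measurement, although binding continues through the other. Both times, a reassuring signal survives while the label changes the list of things the molecule does.

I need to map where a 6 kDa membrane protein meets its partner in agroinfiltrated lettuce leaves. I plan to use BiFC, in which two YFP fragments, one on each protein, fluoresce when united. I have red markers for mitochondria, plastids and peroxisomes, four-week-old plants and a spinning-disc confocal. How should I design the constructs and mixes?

I too want a list from a labelled molecule, and either fragment outweighs my protein. Fluorescence is my reassuring signal. An organelle could drop out like the orientation, or appear falsely like the substrate. In BiFC, reciprocal pairings can both glow yet mark different organelles, probably because a fragment masks a targeting signal. The evidence is thin, so for my pair in lettuce this is a suspicion.

I can't cleave these tags, since they make the signal, so I must rearrange them. I'll image both pairings against all three markers, making six mixes plus negative and single-fluorophore controls. I'll start at OD600 0.1 per strain, image at three days, and titrate. Then I'll tag the small protein's other terminus, and report each configuration separately.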